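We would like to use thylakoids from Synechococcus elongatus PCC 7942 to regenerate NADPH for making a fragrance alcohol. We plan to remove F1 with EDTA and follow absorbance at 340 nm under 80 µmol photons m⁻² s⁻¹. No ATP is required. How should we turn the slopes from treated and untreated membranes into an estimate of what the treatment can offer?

In a 1 cm cuvette, the NADPH rate in mM per minute is v = (ΔA340 per minute)/6.22.

As a simple model at fixed chlorophyll, write v = L × E, where L is light captured and E is how efficiently it yields NADPH. Comparing stripped (s) with unstripped (u) membranes gives:

vₛ/vᵤ = (Lₛ/Lᵤ) × (Eₛ/Eᵤ)

The ratio reflects uncoupling alone only when light capture is equal. Losing phycobilisome antennae lowers the first factor and hides part of the benefit.

In Synechocystis PCC6803 at 50 µmol photons m⁻² s⁻¹, stripping leaves barely any antennae, and the raw ratio is about 1.3. Replenishing them roughly doubles the stripped rate and also lifts the unstripped rate, making the ratio about 2.

It follows that both samples need antennae before you divide. Your species and brighter light may give a different gain, so take the Synechocystis recipe as your starting point. Strip with 10 mM EDTA and wash into 10 mM MgCl₂. Give both samples phycobilisomes containing 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll, incubate for 20 minutes unlit at room temperature, and pellet.

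Check the response by measuring before and after add-back, and base your estimate on the reconstituted pair.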